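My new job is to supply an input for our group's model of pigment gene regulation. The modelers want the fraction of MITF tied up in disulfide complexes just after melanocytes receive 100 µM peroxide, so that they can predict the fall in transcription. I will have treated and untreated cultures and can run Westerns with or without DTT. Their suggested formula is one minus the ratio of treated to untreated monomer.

That formula assumes that everything leaving the monomer band turns up in a complex. I cannot assume that for MITF. Its band all but disappears after peroxide, and yet most of what is detected when the lane is reduced afterwards ran near monomer size. Getting the band back by reducing my lysate would say nothing about its earlier size. Every prediction would inherit an unsupported number.

I need a diagonal gel. I'll block the cells for 5 minutes with 100 mM N-ethylmaleimide, lyse, and put 30 µg, unreduced, through a 4–12% gel at 60 V. The cut lane gets 400 µL of 500 mM DTT for 15 minutes at 65 °C. Then it goes crosswise onto gel two, under reducing buffer at 80 V, and I blot. Monomer will be on the diagonal, with MITF from complexes lower down.

Could I hand over the spot ratio instead? No. Big complexes might enter or leave the gel badly, and I have no independent measure to check recovery against. I'll give the modelers the species I detect and ask them to run the model across a wide range of complexed fractions.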